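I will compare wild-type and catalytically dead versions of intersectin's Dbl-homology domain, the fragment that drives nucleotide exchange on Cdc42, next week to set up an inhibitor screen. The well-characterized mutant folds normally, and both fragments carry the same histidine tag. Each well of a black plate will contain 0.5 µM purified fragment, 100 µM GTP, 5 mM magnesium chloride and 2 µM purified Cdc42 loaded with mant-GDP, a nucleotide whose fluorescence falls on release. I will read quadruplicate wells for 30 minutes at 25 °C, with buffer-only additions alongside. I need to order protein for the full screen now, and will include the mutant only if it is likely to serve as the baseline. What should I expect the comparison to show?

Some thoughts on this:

The isolated Dbl-homology domain of intersectin is an active exchange factor for Cdc42, so the wild type should release mant-GDP readily. Could anything make the mutant look active too? Magnesium supports nucleotide binding, but GTP chelates it, and magnesium-starved Cdc42 sheds nucleotide unaided. Here, 100 µM GTP can bind at most about 0.1 mM of the 5 mM supplied. That leaves 4.9 mM, so spontaneous release should remain slow.

Could the histidine tag interfere? It binds transition metals, and nickel carried through purification can quench fluorescence. However, 0.5 µM fragment would bring only around micromolar metal on its tag, and histidines bind magnesium poorly. Both fragments also carry the same tag, so I see no reason for it to create or erase a difference.

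What about the mutant itself? A folded but inactive fragment might still bind Cdc42, perhaps changing the fluorophore's surroundings or its release rate. With 0.5 µM fragment against 2 µM Cdc42, it could occupy a quarter at most, and exchange factors generally bind nucleotide-loaded GTPases weakly, so the real fraction should be much smaller. That could give a slight offset, but hardly a sustained decay resembling catalysis.

Does the mant group complicate the reading? It can bleach, and released mant-GDP can rebind. Bleaching would affect the buffer wells equally, while GTP outnumbers the labelled nucleotide fifty to one, making rebinding minor. Each wild-type molecule needs only about four turnovers to process the whole pool, so thirty minutes should be ample, with much of the change coming early.

I expect, with high confidence, that wild-type wells will show a clear, roughly exponential fall toward a lower plateau, while mutant wells drift slowly downward at or very near the buffer-only rate. The mutant should therefore serve well as the baseline for the screen. Include it in the protein order and run the comparison as planned.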